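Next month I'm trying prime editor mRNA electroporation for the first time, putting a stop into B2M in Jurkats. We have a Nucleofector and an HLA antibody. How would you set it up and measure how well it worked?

I'd start with 200,000 log-phase cells in 20 µL of SE solution, using program CL-120 on a 4D. Add 1 µg PEmax mRNA and about 100 pmol of end-modified synthetic pegRNA, keeping additions under 2 µL. Wash off serum first, add RNA just before pulsing, and recover in warm medium.

Test three pegRNAs placing a stop early in the coding sequence, ideally destroying the PAM. Include mock, non-targeting and GFP mRNA controls, checking GFP and viability the next day.

Stain for HLA class I with a viability dye at days five to seven, once existing protein has turned over. Sequence the amplicon too, since indels also remove HLA, while cells with one intact allele stay positive.

If delivery is good but editing is low, add about 50 pmol of nicking guide.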